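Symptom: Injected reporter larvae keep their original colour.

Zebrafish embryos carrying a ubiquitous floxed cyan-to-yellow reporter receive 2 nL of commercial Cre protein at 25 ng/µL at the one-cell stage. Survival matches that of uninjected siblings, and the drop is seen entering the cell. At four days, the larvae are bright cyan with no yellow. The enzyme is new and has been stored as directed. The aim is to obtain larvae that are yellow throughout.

Likely cause: The dose is twentyfold too low. This injection delivers 50 pg, but TAT-Cre protein needs about 1 ng. Amounts borrowed from mRNA work fail, probably because protein is supplied only once whereas mRNA keeps producing it.

Remedy: Divide the dose in ng by the drop volume in nL to obtain µg/µL. For 2 nL, prepare 0.5 µg/µL in ultrapure water, on ice, that morning. Continue injecting into the cell. Expect about two thirds of carriers to be healthy and completely switched, and inject two for each larva required.

Check: On day four, look for uniform yellow and no cyan, alongside uninjected and mock-injected siblings. If healthy mosaics predominate, as is typical at 0.5 ng, double the dose. Cut back only when death or malformation clearly exceeds control levels. Heavy losses are expected at 10 ng, although the point where toxicity begins is uncertain.

These amounts rest on a single lot and reporter. With other materials, test 0.5, 1, 2 and 5 ng and adopt the most productive dose.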